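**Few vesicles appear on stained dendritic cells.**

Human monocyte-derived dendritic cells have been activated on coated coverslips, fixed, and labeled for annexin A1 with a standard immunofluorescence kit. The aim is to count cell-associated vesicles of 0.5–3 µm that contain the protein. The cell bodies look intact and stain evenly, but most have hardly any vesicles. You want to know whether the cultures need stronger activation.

**Check the kit's detergent before changing the stimulus.** Paraformaldehyde fixes lipids poorly, which probably helps explain why vesicles stay delicate. On macrophages, a mixture of 0.01% SDS and 0.004% Triton X-100 is enough to detach them, and routine buffers often contain 0.1% Triton.

Start again with fresh cultures, taking most care over steps 3 to 5.

1. Fix for 45 minutes at 37 °C in PBS containing 4% paraformaldehyde, and rinse gently.
2. Record vesicles per cell by transmitted light.
3. Combine 9.79 mL of PBS, 150 µL of 0.1% SDS and 60 µL of 0.1% Triton. The final concentrations are 0.0015% SDS and 0.0006% Triton.
4. Leave this on the cells for 8 minutes at room temperature.
5. Give one slow PBS wash. Do not shake the plate or aim the pipette at the cells.
6. Block in 5% serum, then incubate for an hour in primary antibody and an hour in secondary. Leave detergent out of these solutions and their washes.
7. Counterstain with DAPI and acquire confocal z-stacks. Count vesicles over 0.5 µm that lack nuclear fragments, and note what fraction of cells carry any.
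8. Repeat the transmitted-light count and divide it by the step 2 value to obtain retention.

**Allow for continuing losses.** About half the vesicles may disappear despite these precautions, so the stained count is a minimum. Handle every group identically.

**Confirm that the recipe suits your cells.** Its support comes from a single macrophage line and marker, and antibody entry into every vesicle is unproven. Use the lowest concentration that gives internal signal exceeding no-detergent and isotype controls. Make any increases small, since the detaching mixture is only about seven times stronger.

If vesicles are still rare, look for surface pits by scanning electron microscopy, alongside a coverslip you have stripped on purpose.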